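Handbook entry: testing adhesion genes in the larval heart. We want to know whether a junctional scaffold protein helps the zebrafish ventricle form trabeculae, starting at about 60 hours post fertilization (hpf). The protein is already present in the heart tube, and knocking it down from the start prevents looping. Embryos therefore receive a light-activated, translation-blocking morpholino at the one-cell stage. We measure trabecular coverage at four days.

Most people would irradiate a few hours before trabeculation. That can miss a real requirement, because the morpholino must bind its target and existing protein must then decay, which can take nearly a day.

1. Subtract about 22 hours from event onset, giving 38 hpf. This overlaps the early development you want to protect, but leftover protein probably covers it for a while.
2. Calibrate the lamp at 5 hpf. Reproducing the conventional knockdown shows that the exposure is sufficient.
3. Pilot 32, 38, 44 and 50 hpf, keeping the latest time that gives a robust defect with normal looping. The 22-hour estimate rests on limited evidence from the retina, and short-lived proteins may need much less.
4. Stain for the scaffold at 60 hpf, because normal trabeculae mean little if it remains.
5. Keep injected, unirradiated siblings until fixation, since caging can leak.
6. Count differentiated cardiomyocytes, because missing cells could also reduce coverage.
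7. If you must act later, use a direct inhibitor where one exists, since it does not depend on protein decay.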